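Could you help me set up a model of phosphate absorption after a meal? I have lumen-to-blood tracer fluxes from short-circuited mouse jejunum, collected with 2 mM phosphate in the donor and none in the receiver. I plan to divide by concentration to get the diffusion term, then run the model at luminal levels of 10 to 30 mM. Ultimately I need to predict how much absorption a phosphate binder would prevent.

Measure the blood-to-lumen flux before fixing that term. Use matched tissue at zero voltage, with labeled 2 mM phosphate on the serosal side and none in the lumen. If the directions agree closely, keep your coefficient. If absorption is greater, set P to reverse flux divided by concentration, and model the difference as a separate, saturable term.

Even scarce, saturated carriers can supply much of the flux at 2 mM. Your model would multiply their fixed contribution up to fifteenfold, exaggerating the binder's benefit. Treat the in vivo predictions as provisional even after correction.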